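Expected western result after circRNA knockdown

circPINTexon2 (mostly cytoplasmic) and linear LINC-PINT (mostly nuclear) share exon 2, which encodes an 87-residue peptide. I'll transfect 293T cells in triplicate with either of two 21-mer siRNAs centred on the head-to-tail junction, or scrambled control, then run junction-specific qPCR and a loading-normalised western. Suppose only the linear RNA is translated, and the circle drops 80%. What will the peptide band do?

Each half of a junction-centred siRNA also matches one end of exon 2 in linear LINC-PINT, so it is worth asking whether the linear RNA would be silenced too. Its mostly nuclear location offers no protection to the molecules that matter, because those being translated are in the cytoplasm. However, each match is only about 10 or 11 nucleotides long. Efficient Argonaute 2 cleavage needs pairing through the seed and on past the centre of the guide, which only the head-to-tail junction provides. A seed match alone could cause some microRNA-like repression, but a single site usually has a small effect, unlikely to stand out on a western.

Both siRNAs should therefore leave the translated linear RNA essentially intact. Since the circle makes no peptide in your scenario, removing 80% of it takes away none of the supply. Junction-specific qPCR will show about 20% of the control level, while the loading-normalised band for the 87-residue peptide should stay about the same as in the scrambled control with either siRNA.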